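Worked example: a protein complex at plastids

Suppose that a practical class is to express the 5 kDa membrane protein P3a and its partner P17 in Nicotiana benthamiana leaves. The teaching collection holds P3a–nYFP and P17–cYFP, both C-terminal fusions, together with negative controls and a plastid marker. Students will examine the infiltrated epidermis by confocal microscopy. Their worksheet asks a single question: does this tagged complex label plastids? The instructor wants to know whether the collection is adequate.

A single arrangement of fluorescent fragments is inadequate when the aim is to list all the sites of a very small membrane protein's complex, or to rule one out. C-terminally tagged P3a–P17, for instance, appears at mitochondria when P3a bears cYFP and is missing from them when it bears nYFP. Questions of that kind call for both reciprocal pairings and for tags at each terminus.

The worksheet, however, concerns only plastid labelling by the tagged complex. Both C-terminal pairings label plastids, so exchanging the fragments would return the same answer. Nothing is being claimed about other organelles or about the untagged proteins.

The ordinary procedure therefore applies. Students combine the strains in equal shares, keeping the total OD600 at or below 0.3, and view living tissue three days after infiltration. They check the negative controls, select fluorescent cells without looking for overlap, and then compare YFP with the plastid marker. The instructor should run the class with the constructs already in the collection.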